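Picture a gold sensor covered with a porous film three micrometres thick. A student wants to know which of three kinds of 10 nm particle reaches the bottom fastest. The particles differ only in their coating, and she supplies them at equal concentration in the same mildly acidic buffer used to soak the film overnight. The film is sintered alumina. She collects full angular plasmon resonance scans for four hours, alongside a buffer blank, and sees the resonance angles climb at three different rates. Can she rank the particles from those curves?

She can, and I want you to see why. The plasmon senses only a few hundred nanometres above the gold. If particles replace liquid in that region, the refractive index increases and the angle follows. So we ask whether anything else down there is changing.

In a living biofilm, something often is. The film can loosen, lowering the angle for hours even as particles arrive. With that kind of sample you would judge early penetration by the rise in reflectivity at the dip minimum.

But what is her film made of? It is sintered alumina, a rigid ceramic, and it has already equilibrated with the buffer. It cannot swell or rearrange as a biofilm does, so that competing downward shift is absent.

She should therefore do the ordinary analysis. She subtracts the angle at injection from each later angle, removes the drift seen in the blank, and plots the result against time. Then she compares how soon and how quickly the curves rise, repeating the runs to check that the order holds.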